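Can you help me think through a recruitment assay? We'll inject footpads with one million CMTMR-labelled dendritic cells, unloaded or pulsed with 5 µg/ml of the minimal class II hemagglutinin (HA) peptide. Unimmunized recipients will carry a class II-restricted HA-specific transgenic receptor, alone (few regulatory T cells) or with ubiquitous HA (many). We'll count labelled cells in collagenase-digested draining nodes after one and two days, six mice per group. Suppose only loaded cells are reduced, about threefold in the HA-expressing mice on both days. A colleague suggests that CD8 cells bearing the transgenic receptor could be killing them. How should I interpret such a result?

I would read it as an antigen-dependent reduction in dendritic cell accumulation, consistent with regulatory T cells limiting their recruitment or persistence in the node. Killing by CD8 cells is an unlikely explanation.

Some CD8 cells can carry a class II-restricted transgenic receptor, but they lack the matching coreceptor and generally respond poorly, and the minimal class II peptide is not intended to provide a class I target. In unimmunized mice, they would also need roughly two to three days to become effective killers, whereas your deficit is complete by day 1 and grows no further. The genotype pattern fits poorly too. Both lines carry the receptor, and ubiquitous HA should delete or tolerize reactive CD8 cells, so any killing ought to be greater in the mice without HA.

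The unchanged recovery of unloaded cells argues against a general difference in lymphatic drainage or node digestion. To establish that the regulatory cells are responsible, deplete them or transfer them into the receptor-only mice. CD8 depletion is not a priority.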